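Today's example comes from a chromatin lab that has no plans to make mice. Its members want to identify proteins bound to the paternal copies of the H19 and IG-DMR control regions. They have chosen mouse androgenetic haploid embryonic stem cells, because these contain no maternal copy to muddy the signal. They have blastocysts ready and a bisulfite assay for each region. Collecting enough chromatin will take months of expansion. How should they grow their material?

Remember that a chromosome can come from sperm and still lose its paternal marks. If that happens here, the lab will catalogue proteins bound to unmethylated DNA and call them paternal.

Standard 2i strips imprints, so you might swap its MEK inhibitor for a Src inhibitor, giving a2i, and carry on in serum. Early passages would reassure you, but both regions would gradually lose methylation. You might instead omit serum from day one, but then the outgrowths fail to passage.

So hold the inhibitors constant and change the serum. Use feeders, 1.5 µM CGP77675, 3 µM CHIR99021 and 1,000 U/mL LIF at every stage. Plate zona-free blastocysts in supplemented DMEM with 15% fetal bovine serum. After one or two passages, move for good into serum-free N2B27, and sort regularly for haploid cells.

This schedule rests on a few mouse lines followed to about passage 60. Long-term feeder-free growth is untested, however convenient it would be for chromatin work. Run both bisulfite assays early and again at harvest, since global methylation cannot tell you whether imprints survived.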